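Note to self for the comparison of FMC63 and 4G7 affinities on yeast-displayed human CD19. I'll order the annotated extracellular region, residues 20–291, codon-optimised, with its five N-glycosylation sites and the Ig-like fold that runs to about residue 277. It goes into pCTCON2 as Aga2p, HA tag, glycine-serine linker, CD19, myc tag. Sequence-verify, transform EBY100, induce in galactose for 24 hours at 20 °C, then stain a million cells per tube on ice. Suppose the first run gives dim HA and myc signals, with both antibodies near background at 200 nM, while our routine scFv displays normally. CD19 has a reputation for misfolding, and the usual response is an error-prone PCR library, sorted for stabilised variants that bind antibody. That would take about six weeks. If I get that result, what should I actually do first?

The insert is sequence-verified and codon-optimised, and my scFv displays, so a frameshift, poor codon usage or failed induction is unlikely. The loss probably comes after translation.

Could the fusion be cut in the Golgi or at the surface? Cleavage within CD19 should remove myc but leave HA attached to Aga2p. Could yeast glycans hide the epitopes? That might explain poor antibody binding, but hardly two dim tags as well. Weak affinity doesn't fit either, since 200 nM should be ample for both antibodies. Dim HA suggests that the whole fusion is being retained or degraded before reaching the wall.

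Misfolding of the Ig-like region could do that, but I should look at what else enters the ER. The fold ends near 277, and I ordered through 291 because that is where the annotated extracellular region stops. Those extra fourteen residues normally sit against the membrane, and the stretch is rich in tryptophan and leucine, including WHWLL. Without its transmembrane helix, that exposed patch could stick to membranes, aggregate or hold ER chaperones, diverting even a properly folded domain to degradation. All five glycosylation sites lie upstream, so removing it should cost little.

My staining can't distinguish a troublesome tail from an unstable fold. However, error-prone PCR is an inefficient way to remove a whole segment, and variants selected for antibody binding could alter the very affinities I want to compare. A deletion takes one PCR and a week or two.

I'm only moderately hopeful that it will be enough, since the fold may be unstable too, but I'm confident it is the right first experiment. I'll make CD19 20–277 in the same vector and stain it beside 20–291 for both tags and both antibodies. Only if binding stays near background will I build the library, starting from the shorter construct.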